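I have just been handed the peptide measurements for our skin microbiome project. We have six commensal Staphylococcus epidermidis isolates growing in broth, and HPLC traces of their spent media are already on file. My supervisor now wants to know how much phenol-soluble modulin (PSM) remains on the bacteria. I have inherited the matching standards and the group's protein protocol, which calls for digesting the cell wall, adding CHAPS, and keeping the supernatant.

Do I need to open the cells at all? My instinct says a lysate contains both the outside and the inside. Yet in S. aureus, digestion before CHAPS gives less PSM than simply washing whole cells in CHAPS. Sticking to freed proteins or lipids is a plausible, unproven cause. My peptides are amphipathic too, so I will leave the bacteria whole.

I will collect cells from 5 ml, vortex them for 10 minutes in 300 µl of 2% CHAPS, spin for 5 minutes at about 20,000g, and prepare the liquid for HPLC.

The evidence is slim even for S. aureus, so I need to check my species. I will split a pellet four ways, leaving two portions intact and lysing two. One of each pair gets a known peptide spike before the spin. The spiked result minus the unspiked result, divided by the amount added, gives recovery. Re-extracting the debris with 6 M guanidine hydrochloride may reveal where any missing peptide went.

My report will say "extractable surface PSM", and I will not present any cleared lysate as everything the cells held.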